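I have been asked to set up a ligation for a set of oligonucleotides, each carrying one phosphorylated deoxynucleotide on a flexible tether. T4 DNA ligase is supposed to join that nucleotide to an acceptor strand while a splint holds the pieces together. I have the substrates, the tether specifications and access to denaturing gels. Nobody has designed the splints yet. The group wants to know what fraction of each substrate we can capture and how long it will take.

My biggest decision is what goes opposite the tether. Adenines are tempting because they stack like a helix, but that stiffness can hold the junction out of reach. Unpaired bases must either fit the tether's span or loop out, as thymidines can. This picture is inferred from yields and geometry rather than structures.

First, I will estimate the typical span as 0.79 times the tether's extended phosphate-to-phosphate length. For hexaethylene glycol (HEG), 24.5 Å gives about 19 Å. For n stacked bases, with m = n + 1, the spacer's span in ångströms is d = √[(3.3m)² + (20 sin(17.3° × m))²]. Two bases give 18.6 Å and suit HEG, whereas six give about 29 Å.

Second, I will use thymidines, especially if the spacer has to be overlong. At six bases across HEG, I expect tens of times more product than with adenines, and an overnight incubation will not close that gap. Adenine has an edge only as a single base. I will not omit the spacer, because that also ligates poorly.

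Third, I will use single-turnover conditions at 20°C, with 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor. ATP stays at or below 33 µM, since more strands the adenylated intermediate.

Fourth, I will follow a time course, out to 20 hours if needed, and quantify substrate, product and adenylate on a denaturing gel. Adenylate runs about one nucleotide above substrate. If it builds up, I will lower ATP, check pairing or wait longer. Mostly unreacted substrate points to the spacer. A mismatched splint should usually give about 100-fold less product.

Finally, I will calibrate each tethered base separately, because dA and dT can lag well behind dC and dG, and dT can also ligate opposite G. These rules rest on one ligase, one tether and one short junction, so I will test the lengths on either side of my calculated spacer.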